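A western blot can be used to measure secreted amyloid precursor protein in brain. But an antibody to a domain shared with the full-length protein detects both, and they migrate almost together, inflating the secreted amount. In general, a shared marker plus a shared size cannot separate two relatives.

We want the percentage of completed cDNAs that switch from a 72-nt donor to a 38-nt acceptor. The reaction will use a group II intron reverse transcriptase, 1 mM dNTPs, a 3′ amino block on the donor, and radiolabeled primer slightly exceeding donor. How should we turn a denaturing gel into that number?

Here too, detection and size are common to several products, so the intended one absorbs the others' signal.

| Blot | Switching gel |
|---|---|
| Shared domain | Primer label |
| Secreted protein | Donor–acceptor cDNA, 110 nt |
| Full-length protein | Similar-sized cDNA without acceptor |
| Secretion overstated | Switching overstated |

The unwanted cDNAs arise because the enzyme can enter another donor internally or at its blocked end, and free primer can apparently start at template ends. Drawing a tighter box cannot remove them.

Instead, excise each longer region and sequence around 100 independent molecules, without requiring acceptor sequence for amplification. Weight its intensity by the share of complete donor copies continuing into acceptor, out of all its reads. Sum these values and divide by all signal from properly primed, completed donor copies.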